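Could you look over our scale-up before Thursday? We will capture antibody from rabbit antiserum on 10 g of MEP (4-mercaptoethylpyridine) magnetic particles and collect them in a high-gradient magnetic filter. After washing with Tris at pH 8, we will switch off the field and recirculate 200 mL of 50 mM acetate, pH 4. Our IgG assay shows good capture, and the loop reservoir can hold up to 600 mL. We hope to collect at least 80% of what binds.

Ten grams in 200 mL is 50 mg/mL, and recirculation makes this a concentrated batch elution. Dilute acetate can leave most antibody attached under those conditions, even if you acidify it further. I would proceed as follows.

1. Change to 0.5 M total acetate, using about 0.08 M sodium acetate plus 0.42 M acetic acid, adjusted to pH 4.
2. Increase the volume to 500 mL. At the resulting 20 mg/mL, plan on around three quarters coming off, against less than a fifth in your present buffer. The product will be less pure.
3. Circulate for ten minutes, making sure the particles leave the filter matrix. Incomplete resuspension may lower recovery.
4. Recapture the particles and repeat with fresh buffer, since one pass will probably miss your target.

This behavior has not held uniformly across labs, so first try 0.05–1 M acetate in tubes with matching loading and particle concentration. Divide eluted IgG by feed IgG less the unbound and wash amounts, and inspect albumin on a gel. Scale up the lowest strength that reaches your goal.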